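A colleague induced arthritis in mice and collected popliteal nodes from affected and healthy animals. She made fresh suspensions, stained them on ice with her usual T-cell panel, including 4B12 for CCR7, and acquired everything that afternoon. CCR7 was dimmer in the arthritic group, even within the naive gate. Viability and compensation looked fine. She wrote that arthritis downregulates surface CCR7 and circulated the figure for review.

Most people would first repeat the stain with more mice, but that would reproduce any bias. Inflamed nodes may be rich in CCL19, which can occupy CCR7 and weaken 4B12 binding without removing any receptor.

The repeat needs two cold aliquots per animal, healthy ones included. She should treat one with ice-cold 0.2 M acetic acid plus 0.5 M NaCl and mock-treat its partner, then promptly neutralize, wash twice and stain them alike. Because experience elsewhere is inconsistent, she should first verify masking by loading healthy cells with CCL19 on ice. The right exposure, probably 15–60 seconds, is the shortest that reverses the dimming while sparing viability, lineage markers and unloaded cells' staining.

Her figure should show background-subtracted medians for both treatments. If arthritic samples climb to the washed healthy level, the caption should read "reduced staining consistent with receptor occupancy." If healthy samples sink instead, she should suspect the acid. A surviving gap warrants permeabilized staining and mRNA analysis. For now, downregulation is unproven.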